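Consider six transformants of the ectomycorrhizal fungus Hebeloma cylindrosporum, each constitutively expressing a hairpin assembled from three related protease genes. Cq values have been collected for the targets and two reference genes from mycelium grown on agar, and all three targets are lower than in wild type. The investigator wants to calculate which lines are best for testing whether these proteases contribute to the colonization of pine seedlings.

Collect Cq values for every target from colonized pine roots before ranking the lines. The reason follows from what sets a transcript's level.

In a simple steady-state model, wild-type abundance is s/d, where s is synthesis and d is the decay constant. A transformant has synthesis s′ and additional RNAi-driven decay k. Its relative expression is therefore

R = (s′/s) × d/(d + k).

A constitutive promoter fixes neither factor. If losing one protease stimulates a relative's transcription only in roots, R can be small on agar yet exceed one in pine. This mechanism is plausible but unproven, and evidence from mutualists is lacking, so R must be measured.

When PCR product doubles each cycle, starting abundance is proportional to 2^(−Cq). Subtracting the mean Cq of stable, fungus-specific references corrects for fungal input and gives ΔCq. Subtracting wild-type ΔCq from equally aged roots gives ΔΔCq, so R = 2^(−ΔΔCq).

Obtain R for targets and untargeted paralogs at early and established stages chosen from a wild-type time course. Use primers outside the hairpin, an empty-vector control and at least three biological replicates. Keep independent lines with every target low. If none exists, redesign or claim only the silenced genes.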